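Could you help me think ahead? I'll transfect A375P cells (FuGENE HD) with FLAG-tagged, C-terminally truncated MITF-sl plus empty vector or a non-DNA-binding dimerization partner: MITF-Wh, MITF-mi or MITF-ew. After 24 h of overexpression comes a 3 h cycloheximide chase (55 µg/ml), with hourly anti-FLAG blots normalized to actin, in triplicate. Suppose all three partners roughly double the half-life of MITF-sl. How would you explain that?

I start from what the partners share: they cannot bind DNA properly, but they retain the helix-loop-helix zipper, as does MITF-sl. Coexpression should therefore move much of MITF-sl from homodimers into heterodimers that bind DNA poorly and contain one intact C-terminus.

Could the extra protein simply saturate degradation? Empty vector doesn't control for protein load, but doubling the half-life would require roughly halving clearance. One more transcription factor is unlikely to occupy that much proteasome capacity, especially when MITF-sl is already overexpressed and cycloheximide stops new substrate arriving. Competition for a scarce MITF-specific ligase is harder to exclude, but I have no particular reason to favour it over a direct interaction these proteins are built to make.

My explanation would be that heterodimerization stabilizes MITF-sl. Most plausibly, the mixed dimers spend less time on chromatin or in the nucleus, where active MITF is turned over, or the partner's C-terminus supplies protection that the truncation removed. The chase alone won't distinguish those routes. To establish the mechanism, I would compare a similarly expressed zipper-defective partner, which should fail to stabilize MITF-sl, and follow nuclear and cytoplasmic fractions.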